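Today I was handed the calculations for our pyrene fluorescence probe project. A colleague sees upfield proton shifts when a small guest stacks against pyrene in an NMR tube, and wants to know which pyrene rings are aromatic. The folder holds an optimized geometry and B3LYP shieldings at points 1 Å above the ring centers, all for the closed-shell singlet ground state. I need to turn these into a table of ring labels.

Is there any reason to distrust B3LYP here? The trouble I know of arises in the lowest triplets of small acenes, where the unrestricted calculation overstates antiaromaticity enough to mislabel a nonaromatic ring. That would call for CASSCF shieldings, or at least a UHF comparison. These files describe the closed-shell ground state, however, and that is also the state present in the NMR tube. Pyrene's use as a fluorophore does not enter into it, so the existing calculation will do.

I will confirm that z is perpendicular to the molecular plane, read σzz at each probe, and reverse its sign to obtain NICS(1)zz. Clearly negative rings go down as aromatic, with benzene's value of roughly −27 ppm as a guide to scale. Anything within a few ppm of zero would be nonaromatic. Symmetry-equivalent rings should match, which gives me a quick check on probe placement. Then I can send the table, stating the functional, basis and electronic state.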